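A 220 Hz tone whose loudness swells forty times a second also contains weaker tones at 180 and 260 Hz. In some healthy listeners, scalp electrodes detect a response only at a side tone, possibly because of noise or differences in encoding. Testing 220 Hz alone misses them. More generally, a criterion fitted to the majority can exclude a real minority.

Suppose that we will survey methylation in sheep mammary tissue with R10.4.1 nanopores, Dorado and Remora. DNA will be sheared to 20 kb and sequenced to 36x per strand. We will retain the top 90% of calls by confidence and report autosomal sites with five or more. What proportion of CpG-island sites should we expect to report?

Again one criterion serves a mixed population, so its failures may gather in a subgroup. Call confidence takes the place of the 220 Hz test, and persistently uncertain sites resemble the missed listeners. Forecasting from average depth would then exaggerate completeness.

In human DNA, these settings can cost about 10% of island sites, apparently chiefly unmethylated ones, probably because most of their reads are ambiguous. For sheep this is a suspicion, so pencil in 90%, less ordinary coverage losses. To test it, run a pilot and count, within islands and GC-content bins, the sites that filtering takes below five calls. Use those fractions for the forecast, and accept random thinning only if failures per site look binomial.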